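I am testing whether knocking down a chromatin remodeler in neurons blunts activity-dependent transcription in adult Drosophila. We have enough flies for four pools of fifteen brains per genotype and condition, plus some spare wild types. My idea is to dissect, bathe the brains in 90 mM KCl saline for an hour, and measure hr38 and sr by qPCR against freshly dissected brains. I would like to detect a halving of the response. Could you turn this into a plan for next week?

Extend the KCl incubation to 90 minutes. An hour suits optogenetic or thermogenetic firing, but dissected brains respond more slowly to potassium. At 60 minutes, expect only two- to threefold induction of hr38 and about one-and-a-half-fold for sr. Since the cycle shift is log2(fold change), even normal brains would move little more than one cycle for hr38, leaving almost no room to see a blunted response.

Make the saline with 90 mM KCl, removing as much NaCl as you add KCl. Keep the brains in it continuously and lyse them immediately afterward. For each genotype, add pools held in normal saline for the same 90 minutes. Keep the fresh pools too, although alone they cannot separate depolarization from incubation stress. Compare genotypes mainly on hr38 induction over their saline controls.

Spend the spare wild types first on harvests at 60, 90 and 120 minutes. The timing evidence is thin and the peak may lie later, so check that your chosen time gives a shift well beyond your replicate scatter.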